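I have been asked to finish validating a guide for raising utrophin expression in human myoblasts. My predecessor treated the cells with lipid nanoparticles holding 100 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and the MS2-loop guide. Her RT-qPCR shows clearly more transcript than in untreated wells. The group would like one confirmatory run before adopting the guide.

First I must titrate MPH on its own, pairing our guide with a scrambled MS2-loop guide at every dose. Excess MPH can activate promoters without targeting, so her result is inconclusive. The starting mass ratio is 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide), which her mixture exceeds in MPH over a hundredfold. Myoblasts may differ, so I will package the RNAs separately, fix dCas9-VP64 at 80 ng and guide at 100 ng, and test MPH from 100 to 0.1 ng, plus zero. I want the lowest dose that nearly maximises targeting-minus-scrambled expression while scrambled stays near untreated.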